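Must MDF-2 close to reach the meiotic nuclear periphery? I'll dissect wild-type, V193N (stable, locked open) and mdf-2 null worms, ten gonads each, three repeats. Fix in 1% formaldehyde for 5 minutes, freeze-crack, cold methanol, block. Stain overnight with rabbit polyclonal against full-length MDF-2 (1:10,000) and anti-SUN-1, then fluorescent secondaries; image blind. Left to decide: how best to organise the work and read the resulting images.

Let's start with what each genotype gives us. Wild type shows the normal MDF-2 rim, the null defines background, and V193N tests whether open protein can get there. SUN-1 marks the envelope independently and tells us that antibodies reached the nuclei.

Could the antibody simply miss the open form? Closing rearranges parts of MDF-2, so a conformation-specific monoclonal would worry us. But we have a polyclonal against the whole protein, applied after formaldehyde and methanol, and most of its epitopes should be shared. It would have to lose nearly all of them to make a normal rim disappear, which is unlikely. Since the mutant is stable, degradation is also a poor explanation.

We might also lose some soluble protein during this brief fixation and permeabilisation. That could weaken the diffuse signal, but envelope-bound protein should be retained as it is in wild type. So we shouldn't demand that everything missing from the rim reappear in the nucleoplasm.

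For the work itself, we dissect age-matched adults of all three genotypes in each session, use one antibody mix, and fix the imaging settings on unsaturated wild-type signal. We compare matching regions, such as transition zone and mid-pachytene. In each nucleus's middle plane, we draw the rim from SUN-1 alone, remembering that it clusters into patches early in prophase. We then measure MDF-2 at the rim, inside and just outside, against the same measurements in the null, and summarise by gonad.

If wild type has a clear rim and V193N has no enrichment despite normal SUN-1, we conclude that closing is needed for peripheral localisation. That is the likelier result, because Mad2 binds its Mad1 anchor in the closed form, and diffuse mutant signal above the null would reinforce it. A retained rim would mean closing is dispensable, and a weaker one that it contributes.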